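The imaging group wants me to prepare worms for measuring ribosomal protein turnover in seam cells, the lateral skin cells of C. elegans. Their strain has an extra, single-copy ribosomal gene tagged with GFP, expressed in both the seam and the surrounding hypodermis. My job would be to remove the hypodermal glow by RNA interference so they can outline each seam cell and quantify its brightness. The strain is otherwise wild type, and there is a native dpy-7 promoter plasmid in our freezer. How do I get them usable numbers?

A quick construct from that plasmid could give falsely low seam values, which the group might read as fast turnover. Native dpy-7 is weakly active in dividing seam cells, so it could make silencing RNA right where they measure. I'll use dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis.

I needn't begin with a transport mutant. In C. elegans, a hypodermal GFP hairpin strongly silences GFP in that tissue and leaves the seam marker scm::GFP visibly unchanged. However, that marker is bright and multicopy, so the result may not carry over to our single copy, and findings on spread vary by lab. Our own strain has to be the test.

I'll assemble dpy-7syn1, an outron (a leader removed by trans-splicing), a few hundred base pairs of GFP coding sequence, srf-3a intron 5, the same GFP piece reversed, and the p10 3′UTR. I'll inject this with a red co-marker. Then I'll photograph both tissues in red animals and their non-red siblings, at one stage and one unsaturated exposure.

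If the hypodermis stays bright, I'll make fresh lines.

If both tissues fade, I'll first repeat the comparison in a sid-1 mutant, whose cells cannot import silencing RNA. A recovered seam beside a dark hypodermis would indicate transport, and I'd supply that background. If both remained dim, I'd suspect promoter leakage and verify the promoter or inject less construct.

If only the hypodermis fades, one step remains, because their numbers depend on untouched seam expression. I'll count the tagged gene's transcripts in seam cells by single-molecule fluorescence in situ hybridization. Once carriers match their siblings, I'll hand over the line.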